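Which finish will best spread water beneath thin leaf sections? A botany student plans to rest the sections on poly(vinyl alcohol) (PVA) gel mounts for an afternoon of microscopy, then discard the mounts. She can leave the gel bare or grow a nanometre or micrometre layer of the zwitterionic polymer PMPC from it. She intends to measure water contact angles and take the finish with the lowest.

Start with what produces the reading. A drop settles where interfacial tensions balance, so cos θ = (γ_gel–air − γ_gel–water)/γ_water–air on an ideal surface. A smaller angle θ therefore means better spreading.

Scarring appears nowhere in that balance. This matters for PVA implanted in the mouse abdomen, where micrometre PMPC wets perfectly yet produces capsules several times thicker than bare gel does. These mounts stay on a microscope, so no capsule can form, and spreading is the goal itself. She should choose the lowest angle as planned, expecting the micrometre layer to win.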